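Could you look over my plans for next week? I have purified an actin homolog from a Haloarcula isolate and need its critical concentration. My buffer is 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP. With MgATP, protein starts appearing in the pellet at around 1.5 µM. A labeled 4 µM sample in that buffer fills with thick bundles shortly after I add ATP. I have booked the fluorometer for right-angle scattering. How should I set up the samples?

Run an ordinary titration in the buffer you already have.

Some care is warranted with haloarchaeal actins, because one can pellet with ATP in molar KCl and still scatter undetectably, possibly because its filaments are short or unstable. Such a protein needs a crowding agent like PEG 8000 to produce bundles and a signal. Yours already makes thick bundles at a working concentration, and these should scatter strongly. PEG would only risk shifting the critical concentration (Cc) and crystallizing your salt.

Prepare about ten concentrations from 0.3 to 5 µM, with several below 1.5 µM. Start assembly with 3 mM MgATP at 37 °C, alongside ADP controls and protein-free blanks. Follow the highest concentration at 90° and 315 nm to confirm the rise and choose an incubation time. Then read the series, returning later to some dilute samples to make sure they have leveled off.

Subtract the blanks and fit I = b + m·max(0, C − Cc), where I is intensity, C is total protein, b is baseline and m is slope. Report the apparent Cc beside your pelleting estimate.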